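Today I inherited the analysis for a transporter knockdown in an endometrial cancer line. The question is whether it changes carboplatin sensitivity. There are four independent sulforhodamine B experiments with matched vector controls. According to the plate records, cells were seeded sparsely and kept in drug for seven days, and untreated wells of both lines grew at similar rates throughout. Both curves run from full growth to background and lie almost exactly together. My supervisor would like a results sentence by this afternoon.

Before writing down a negative for carboplatin, I should consider whether the cells had time to die. Overlap is doubtful when plates are fixed at around 72 hours, since cells with lethal damage may still be sitting there, contributing protein. In that situation I would want an exposure of about 120 hours before saying much.

These plates had seven days in drug, or 168 hours, which is already beyond the follow-up I would have requested. The untreated wells kept growing, and the two lines kept pace with each other, so I have no reason to blame crowding or unequal growth either. The ordinary analysis will do.

I will scale each line to its own untreated wells, fit the curves, and take the knockdown-to-vector IC50 ratio for each experiment. The four log ratios will give me a mean and confidence interval to convert back. Provided those agree with the plots, my sentence will be, "Knockdown had no detectable effect on carboplatin sensitivity after seven days of exposure," followed by the ratio and its interval. I do not need new plates.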